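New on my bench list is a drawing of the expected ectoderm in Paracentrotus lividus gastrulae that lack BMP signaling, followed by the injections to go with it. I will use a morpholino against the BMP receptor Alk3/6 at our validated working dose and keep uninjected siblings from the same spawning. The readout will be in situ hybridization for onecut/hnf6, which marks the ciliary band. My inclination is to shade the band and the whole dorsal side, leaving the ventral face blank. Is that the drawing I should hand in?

I should think about each edge of the band separately. Nodal keeps onecut/hnf6 out of the ventral ectoderm, and BMP keeps it out of the dorsal ectoderm. My blank ventral face therefore assumes that Nodal is still working.

When does a supposed BMP block break that assumption? In this species it happens with smad6 mRNA above about 220 µg/ml in the injected solution. At those doses the inhibitor also suppresses Nodal targets such as chordin, and onecut/hnf6 fills the ectoderm. With that reagent in my needle, I would have to let the concentration decide the drawing.

But I am knocking down Alk3/6, so there is no added Smad6 in these embryos. The Alk3/6 morpholino spares the ventral side in Paracentrotus lividus, and the ordinary BMP loss prediction applies. The dorsal edge of the band gives way while the ventral territory remains.

I will hand in the drawing as planned, with a narrow strip for the siblings and dorsal expansion for the injected embryos. Then I will inject at our usual dose and fix both groups at gastrula.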